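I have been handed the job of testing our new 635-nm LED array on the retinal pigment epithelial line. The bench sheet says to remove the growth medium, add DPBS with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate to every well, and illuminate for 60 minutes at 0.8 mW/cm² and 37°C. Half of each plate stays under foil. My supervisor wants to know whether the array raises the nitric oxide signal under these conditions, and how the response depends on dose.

The pyruvate is already in every well, shams included. I look for that whenever cells move into clear buffer, because leaving out their fuel can erase the red-light response, and replacing pyruvate with succinate can reverse it. Neither has happened here, and I am not being asked about other media. I can follow the sheet as written without adding a comparison of fuels.

1. I will check the output at the height of the cells. At 0.8 mW/cm², 3,600 seconds delivers 2.88 J/cm².
2. I will keep exposed and covered wells on the same plate and confirm that their temperatures match.
3. I will add wells with an NO scavenger and illuminated wells with dye but no cells. These tell me whether the signal depends on NO and whether light alters the probe itself.
4. I will choose several doses on either side of 3 J/cm², roughly where I expect a plateau. I will vary the illumination time while keeping total time in dye equal. Irradiance stays fixed, since dimmer light can give more signal per joule.
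5. I will read as soon as exposure ends and repeatedly for several hours. The gap may narrow early and widen again at around an hour and a half. Because the fluorescent product accumulates, I will use slopes for production rates.
6. At each dose and time, I will calculate 100 × (exposed − sham)/sham and show raw fluorescence alongside it.
7. I will repeat with independent cultures, planning for an effect of around 15% and using our own variability to decide how many I need.

If exposed wells are reliably brighter and the controls behave, I will report that the array raises the NO signal in this buffer. That answers the question, though it makes no claim about complete medium or tissue.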